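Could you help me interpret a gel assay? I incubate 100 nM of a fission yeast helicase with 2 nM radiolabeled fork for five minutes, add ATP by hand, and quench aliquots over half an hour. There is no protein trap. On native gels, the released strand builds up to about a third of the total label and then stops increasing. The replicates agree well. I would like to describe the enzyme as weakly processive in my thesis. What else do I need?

The final band intensity is a yield for one way of assembling the reaction. A helicase that meets DNA before ATP can reproducibly unwind only about half as much as it does after preincubation with ATP, whatever the readout. Your gels therefore cannot yet establish weak processivity.

Set up two tubes from the same stock. Repeat your protocol in one. In the other, incubate enzyme with ATP and magnesium for five minutes, then start with the fork. Match temperature, incubation time and all final concentrations; 2 mM ATP and 10 mM magnesium are sensible starting values. Make sure little ATP is spent beforehand by calculating basal kcat × premix enzyme concentration × time.

Fit each time course to F(t) = A[1 − exp(−kt)], adding a second phase if needed, and compare total amplitudes and rates. Any gain should vanish with an ATPase-dead mutant.

The evidence for this effect comes from one helicase, so yours may behave differently. If the tubes agree, examine reannealing, inactivation and ATP depletion. State the order of addition beside every yield.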